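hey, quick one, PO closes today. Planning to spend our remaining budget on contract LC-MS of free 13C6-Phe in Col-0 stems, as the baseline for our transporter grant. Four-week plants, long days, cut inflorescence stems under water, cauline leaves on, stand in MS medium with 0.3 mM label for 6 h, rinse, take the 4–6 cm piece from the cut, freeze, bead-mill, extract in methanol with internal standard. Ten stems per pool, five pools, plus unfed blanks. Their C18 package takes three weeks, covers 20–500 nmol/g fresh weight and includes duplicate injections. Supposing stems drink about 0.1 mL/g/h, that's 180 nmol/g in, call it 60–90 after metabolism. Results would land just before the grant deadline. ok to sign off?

Your delivery arithmetic holds: 0.3 mM at 0.1 mL/g/h supplies 30 nmol/g/h, or 180 over six hours. Cutting under water should prevent embolism, and natural isotopes contribute almost nothing six mass units up, so neither worries me. The weak step is assuming that a third to a half of the label remains as free Phe.

These stems are lignifying, so free Phe is a small pool that turns over quickly. As a rough estimate, depositing 5–10 mg of lignin per gram fresh weight over ten days consumes 100–250 nmol Phe/g/h. Against a pool of perhaps 20–60 nmol/g, that means turnover in tens of minutes. The label would therefore plateau early, at a level set by its share of total supply, while most of it passes into wall polymers and other products your assay won't count. A share of roughly 10–25% gives about 2–15 nmol/g of free label, below the contractor's floor of 20.

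Even that assumes your segment gets its full share. The cauline leaves drive uptake, but they also pull label past the 4–6 cm piece. Feed remaining in the vessels won't add much, roughly 3–6 nmol/g if they occupy 1–2% of the tissue. Vacuolar storage could lift the total, but I wouldn't stake the budget on it. Pooling and duplicate injections don't raise the concentration, and the turnaround leaves no second attempt.

I wouldn't sign as written, because I think it more likely than not that your fed samples would come back below or barely at the quantification limit. My numbers are rough, but I'm fairly confident that 60–90 is several times too high. Make one change today: have the PO specify a quantification limit of about 0.5 nmol/g for labelled Phe in stem extract, which is plausible with a targeted triple-quadrupole method. If they can't commit to that within your budget and deadline, don't buy this package.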